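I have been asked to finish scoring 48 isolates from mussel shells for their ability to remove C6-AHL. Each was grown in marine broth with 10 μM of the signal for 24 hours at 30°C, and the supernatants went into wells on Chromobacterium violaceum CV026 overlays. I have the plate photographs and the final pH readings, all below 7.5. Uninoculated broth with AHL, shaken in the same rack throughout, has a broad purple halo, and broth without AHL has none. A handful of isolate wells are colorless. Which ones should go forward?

A colorless well only means something if the signal would have shown up without the cells. R2A and casamino acids media made with seawater can wipe out the CV026 response by themselves, and then every isolate looks active. With such media I would grow the cultures first, pellet them, and do the AHL incubation in phosphate-buffered saline.

Here, though, the uninoculated broth went through the full incubation and still gave a strong halo. This medium supports the assay, and the pH readings give me no reason to blame alkalinity. Repeating everything in saline would cost time and throw away any enzymes already secreted.

I will score the photographs as they are, taking forward each isolate whose halo is absent or clearly smaller than that of the incubated broth. Next I will retest those isolates after killing them at 100°C for 15 minutes, since continued halo loss would suggest adsorption or heat-stable activity. Then I will send ethyl acetate extracts for liquid chromatography with mass spectrometry to confirm depletion.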